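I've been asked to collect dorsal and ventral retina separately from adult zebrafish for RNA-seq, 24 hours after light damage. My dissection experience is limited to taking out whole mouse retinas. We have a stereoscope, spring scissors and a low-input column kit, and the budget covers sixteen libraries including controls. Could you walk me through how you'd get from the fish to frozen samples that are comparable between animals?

I'd run four replicates each of damaged dorsal, damaged ventral, control dorsal and control ventral retina. Pool three fish per replicate, taking both halves from the same animals, which needs 24 fish. Match age and sex balance, give controls the same dark adaptation and handling, and stagger exposures so that collection stays at 24 hours.

Practise on spare fish until each eye takes under five minutes, and extract a trial pool. The retina is much smaller than a mouse's, and orientation is easily lost.

- Euthanise one fish at a time by your approved method. Before removing the eye, nick its dorsal pole through to the retinal edge.
- Lift the eye out with fine forceps, cut the nerve and transfer it to ice-cold RNase-free PBS, ideally in a Sylgard dish.
- Open the cornea and remove the lens. Bisect the eyecup from nasal to temporal, midway between the dorsal and ventral margins, while the nick is still visible, and move the halves into separate drops. Don't use the nerve head as your guide. It lies in the ventral half, so cutting there can put the heavily damaged central band in your dorsal sample.
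- Peel each retina from the sclera and pigment epithelium. Accept a little pigment, since scraping removes photoreceptors.
- Transfer with minimal liquid to a labelled tube, freeze on dry ice and store at minus 80 °C. At extraction, add lysis buffer before the tissue thaws, homogenise, pool and spin out the pigment.

Pigment epithelium clings more in light-adapted eyes, so give every group the same final hour or so in darkness if your design allows, and record carryover. If the midline cut proves unreliable, discard a narrow central strip from every eye, accepting that you may lose much of the rod and red/green cone lesion.

Have one person dissect, alternating control and damaged fish at a similar time of day, and include all four groups in each extraction batch. Use DNase, aim for RIN 8 or above, and prepare the libraries together. Finally, fix eyes from a couple of extra fish per exposure for TUNEL, so you can confirm the lesion before paying for sequencing. Check where it lies relative to your cut too, as the pattern can vary with lamp and strain.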